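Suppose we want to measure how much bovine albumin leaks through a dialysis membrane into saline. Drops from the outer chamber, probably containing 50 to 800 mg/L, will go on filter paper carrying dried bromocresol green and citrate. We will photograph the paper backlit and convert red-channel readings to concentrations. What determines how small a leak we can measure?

Buffer the paper at pH 5, using 2.5 mM dye in 10 mM citrate. Albumin-bound dye absorbs red light, so the reading follows R = R₀ − mc, with blank R₀, slope m and concentration c. Therefore c = (R₀ − R)/m, and reading noise σ becomes a concentration error of about σ/m. At pH 5, m is two to three times its value at the conventional pH 4, so equal noise costs half to a third as much. Extra citrate reduces m. Keep it at 10 mM and read the leakage against saline standards on pH 5 paper.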